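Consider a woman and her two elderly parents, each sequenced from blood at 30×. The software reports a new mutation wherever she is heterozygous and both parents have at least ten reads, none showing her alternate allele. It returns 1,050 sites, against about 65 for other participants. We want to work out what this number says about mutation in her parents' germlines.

Each parental haplotype supplies about 15 reads. If a fraction f of blood cells has deleted a segment of the transmitted haplotype, expected alternate reads there fall to 15(1 − f), and depth to 15(2 − f). At f = 0.95, depth is about 16 and passes, yet the probability of no alternate reads is exp(−0.75), nearly half. Inherited variants therefore become "mutations", but only within that segment, where the parent also appears homozygous. Hence, plot the calls, test any cluster for parental loss of heterozygosity, and mask an affected region before inferring germline rates.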